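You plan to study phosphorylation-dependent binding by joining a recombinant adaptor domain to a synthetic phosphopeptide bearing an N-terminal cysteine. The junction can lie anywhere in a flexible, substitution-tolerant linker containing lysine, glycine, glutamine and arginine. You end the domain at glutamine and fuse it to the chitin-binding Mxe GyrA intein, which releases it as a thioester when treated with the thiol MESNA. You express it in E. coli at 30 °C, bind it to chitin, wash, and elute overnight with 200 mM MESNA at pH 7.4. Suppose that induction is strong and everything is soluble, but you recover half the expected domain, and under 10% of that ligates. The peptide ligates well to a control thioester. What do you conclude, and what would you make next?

The peptide ligates to a control, so the fault probably lies with the domain. Premature cleavage in the bacteria could explain the missing half, as could incomplete cleavage on the column. Neither explains the poor ligation, though, because domain released early washes away and uncleaved fusion stays bound. A buried terminus is also unlikely at the end of a flexible linker. It looks as though the domain is released and then loses its reactivity.

Overnight elution works only if the thioester survives the wait. Ordinary hydrolysis takes some at pH 7.4, but losing over 90% would be surprising under conditions that routinely give usable protein. Is there a faster route for this particular terminus? Glutamine's side-chain amide can attack its own thioester carbonyl, expelling MESNA and closing a six-membered glutarimide ring. An amide is a weak nucleophile, but this one is tethered in place and has all night. Glutamine could therefore support good intein cleavage, and ligate well when fresh, yet leave a largely dead product here. Longer elution or higher pH, the usual remedies for low recovery, would probably make that worse.

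Since the junction can move, the question becomes which residue avoids this chemistry. Lysine has an amine that can close a lactam, and arginine can also cyclize onto an activated carboxyl group. Glycine has no side chain to attack with, and I know its thioesters to be among the fastest in ligation. It can still hydrolyze and may cleave less completely from this intein, but a modest yield of reactive protein would serve you well. Whether glycine actually does better than the other three at this junction varies from lab to lab.

I am fairly confident that most of your eluate is no longer thioester, with glutamine cyclization the likeliest, though unproven, cause. Remake the fusion with the domain ending at a linker glycine, adjusting the peptide to suit, and ligate as soon as it elutes. Take an intact mass of the old and new eluates: the thioester should be 124 Da above the free acid, and the glutarimide, unless it has since hydrolyzed, 18 Da below.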